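An immunologist would naturally assume that antibody caught in a nanovial, a tiny open particle holding one cell, came from that cell. During bulk loading, however, antibody drifts through the shared liquid and sticks in other vials, so non-secretors look positive. A soluble blocker intercepts it. In general, finding a product somewhere does not establish that it was made there.

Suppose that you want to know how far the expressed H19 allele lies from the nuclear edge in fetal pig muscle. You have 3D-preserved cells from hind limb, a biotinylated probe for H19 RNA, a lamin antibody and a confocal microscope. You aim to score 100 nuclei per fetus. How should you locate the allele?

The available probe detects a product, while the question concerns its maker. Whenever the two can separate, the maker risks being assigned the wrong address.

- The secreting cell corresponds to the active allele.
- The antibody corresponds to H19 RNA.
- The falsely positive vial corresponds to an RNA spot away from the gene.

In this tissue, expect about three quarters of single H19 spots to lie away from both loci, probably because the RNA migrates. Whether this biases positions inward or outward is unknown, and there is no equivalent of the blocker.

A compact spot gives only the RNA's position until RNA–DNA FISH shows that it coincides with the gene. Hybridize the RNA probe without denaturing, develop with tyramide, then denature and add a differently coloured locus probe. If many spots lie beyond about 1 µm from both alleles, as expected, switch to nascent IGF2 RNA, which marks the paternal copy. Measure from the untagged, presumably maternal DNA signal, since that copy expresses H19.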